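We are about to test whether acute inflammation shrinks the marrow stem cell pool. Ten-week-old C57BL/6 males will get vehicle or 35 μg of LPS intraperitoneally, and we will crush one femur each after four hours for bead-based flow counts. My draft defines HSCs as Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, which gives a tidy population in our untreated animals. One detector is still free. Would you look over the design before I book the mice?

Put Sca-1 on the free detector and let it take CD201's place in your definition. Surface CD201 drops steeply in the first four hours after LPS, while conventionally gated HSC numbers stay about level. If the share of HSCs carrying CD201 halved, your draft would suggest that half the pool had vanished with every cell still there.

1. Apply one gate to both arms: live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺.
2. Divide HSC events by bead events, multiply by beads added, and divide by the fraction of femoral marrow stained.
3. Split that population using a CD201 fluorescence-minus-one control. Present percent positive, intensity and both subset counts as additional outcomes.
4. Read the subsets against the total. A move from positive to negative with an unchanged sum indicates altered phenotype.

Evidence that the conventional gate is stable is thin and specific to this dose, strain and time. Overlay Sca-1 and c-Kit between arms. If they shift and the total moves too, recount without Sca-1 to look for progenitors entering the gate.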